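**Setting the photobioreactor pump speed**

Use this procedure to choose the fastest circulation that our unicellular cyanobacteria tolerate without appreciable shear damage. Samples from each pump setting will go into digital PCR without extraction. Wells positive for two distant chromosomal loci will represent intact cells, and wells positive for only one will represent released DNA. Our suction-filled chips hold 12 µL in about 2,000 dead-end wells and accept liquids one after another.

Keep the cells out of the master mix until they are in the wells. PCR reagents lyse Neisseria gonorrhoeae, plausibly through their high pH. Our strain may be tougher, but any breakage in a premix could be mistaken for pump damage. Fast pipetting reduces the contact time without eliminating it.

1. Dilute each sample in fresh growth medium to about 100 colony-forming units per µL. At this density most wells receive no cell, so individual cells can be counted.
2. Load 2.5 µL of suspension by itself. This is the key step, because a cell that breaks after reaching its well leaves both targets there.
3. Load 8 µL of PCR mix containing 5 µL of 2x master mix, with primers, probes, BSA, Tween-20 and extra polymerase. The two additions together fit within the chip's capacity.
4. Seal with oil straight away to isolate the wells. Cycle with an opening 10 minutes at 95°C to help release and denature the template.
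5. Spin another portion at 1,000 × g for 15 minutes and run the supernatant, which shows the pattern given by free DNA. Also run an unpumped culture, since some DNA can be present without shear.
6. Check double-positive counts against an independent cell count. The recipe accounts well for the input of cultured gonococci, but its transfer to cyanobacteria and our reagents has to be confirmed.
7. Split one culture and run replicates at equal input, both in this order and as a rapid premix. The two may turn out equivalent. A drop in double positives or a rise in single positives with premixing shows that it distorts the measurement.
8. Compare all pump settings using the cells-first runs, so that handling is the same throughout. Select the fastest setting at which the proportion of free DNA stays comparable to that of the unpumped culture.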